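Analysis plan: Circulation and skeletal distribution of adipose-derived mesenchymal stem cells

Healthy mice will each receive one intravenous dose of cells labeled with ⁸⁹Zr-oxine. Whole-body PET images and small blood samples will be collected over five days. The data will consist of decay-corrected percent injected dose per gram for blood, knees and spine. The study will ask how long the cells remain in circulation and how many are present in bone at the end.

Primary estimates will come from mice receiving intramuscular deferoxamine, 50 mg/kg, starting 30 minutes before infusion and continuing three times daily. An unchelated arm will be reported alongside. Without chelation, ⁸⁹Zr released from the cells produces strong false skeletal uptake and inflates total blood signal roughly sixfold.

Blood qPCR counts of donor cells will be converted to percent injected dose per gram as 100 × cells per gram ÷ cells injected. Agreement will be judged by areas under the curves, since correlation can hide a severalfold error. Day 5 bone uptake will be called homing only where donor DNA confirms it.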